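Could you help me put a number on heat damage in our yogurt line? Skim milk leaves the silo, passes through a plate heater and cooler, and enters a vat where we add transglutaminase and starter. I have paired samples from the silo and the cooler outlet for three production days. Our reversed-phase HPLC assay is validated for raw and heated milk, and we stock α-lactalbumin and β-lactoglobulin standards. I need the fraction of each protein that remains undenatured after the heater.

The usual approach is to compare whey peak areas before and after processing, and its weakness is that anything eluting at the same time gets counted as whey protein. That matters once milk has reacted with transglutaminase, because the peaks can hold steady or grow while monomers disappear, probably through overlap with cross-linked products. Both of your sampling points are upstream of the vat, however. Neither sample has met the enzyme, so use your validated assay as it stands.

1. Keep the samples cold, mix them gently, and prepare each day's pair together in duplicate.

2. Bring a measured portion of each to pH 4.6, recording the volume added. This precipitates casein and denatured whey protein, leaving the fraction you want in solution.

3. Centrifuge, then pass the supernatant through a 0.45 µm filter with low protein binding. Complete the preparation according to your validated procedure.

4. Inject a blank and a calibration series for each protein, covering the range expected in both raw and heated milk. Follow with the samples and your normal check standard.

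5. Integrate the peaks consistently, adding the β-lactoglobulin variants together. Convert areas to concentrations and correct for every dilution, including the acid.

6. For each protein, calculate the percentage undenatured as 100 × cooler outlet concentration ÷ silo concentration. Subtract this from 100 to obtain the percentage denatured. If a heated sample falls below the quantification limit, give its undenatured fraction as an upper bound.

7. Average the duplicates, then report the mean and spread across the three days, together with the heater temperature and holding time.

Expect β-lactoglobulin to be affected more than α-lactalbumin. You can read a smaller peak as heat denaturation, and an unchanged one as no detectable loss within the precision of the assay. These samples need no confirmation by a second separation technique.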